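A researcher on aging would naturally assume that a tiny P value settles whether a drug slows aging or just lowers baseline mortality. But that verdict can change in the next cohort, probably because the fitted parameters trade off while husbandry shifts the times of death.

Likewise, a fluorescence assay for vesicle fusion may replicate beautifully, then weaken when the two vesicle populations exchange probes, possibly because dye can travel without fusion. The mechanisms differ, but each error bar leaves out something that was never varied.

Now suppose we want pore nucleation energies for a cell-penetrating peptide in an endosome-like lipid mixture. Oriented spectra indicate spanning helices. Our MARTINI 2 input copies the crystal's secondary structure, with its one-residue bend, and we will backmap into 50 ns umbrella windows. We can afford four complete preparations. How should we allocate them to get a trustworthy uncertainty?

Four random seeds would still share one topology, and repeats are blind to what they have in common. That topology is our single cohort, our single probe arrangement. Even a one-residue hinge can let peptides double over inside a pore and stay that way after backmapping. We could publish a tight interval around a converged-looking value that is tens of kJ/mol too high. With a new peptide, and mixed reports from other labs, treat that as a possibility to test.

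We do have an advantage over the fusion assay, because the spectra tell us which setup to prefer. So give three preparations an unbroken helix, and quote their spread. Give the fourth the hinge. Count U shapes in all four, before and after backmapping, and see whether the fourth profile falls outside that spread. Report it as a sensitivity test, and keep it out of the average.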